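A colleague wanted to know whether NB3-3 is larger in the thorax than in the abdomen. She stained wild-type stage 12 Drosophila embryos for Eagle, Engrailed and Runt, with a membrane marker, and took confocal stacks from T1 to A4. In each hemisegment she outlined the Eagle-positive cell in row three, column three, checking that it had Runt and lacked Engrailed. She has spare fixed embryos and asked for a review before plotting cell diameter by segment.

The abdominal outlines should be right, but the thoracic ones are probably of a different cell. At stage 12, a thoracic hemisegment has five Eagle-positive neuroblasts: the classical NB2-4, NB3-3, NB6-4 and NB7-3, plus one provisionally called NB3-4. This extra cell occupies row three, column three, and NB3-3 lies one place further laterally. Eagle, Engrailed and Runt cannot separate the two, so her checks would pass either.

The essential change is to add Msh, also called Drop.

1. Stain the spare embryos for Eagle, Msh and Engrailed, giving Runt's channel to Msh. Add Deadpan if possible to distinguish neuroblasts from progeny.
2. Set aside the posterior, Engrailed-positive NB6-4 and NB7-3. State whether any totals include abdominal NB6-4, which is a glioblast.
3. Expect three remaining Eagle-positive neuroblasts in the thorax and two in the abdomen.
4. Outline the Msh-negative one as NB3-3. Ems antibody gives positive confirmation.
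5. Record the Msh-positive cell immediately medial to thoracic NB3-3 as NB3-4. It also expresses Eyeless, which NB3-3 lacks.
6. Record the Msh-positive cell anterolateral to NB3-3 as NB2-4.

Where a thoracic hemisegment shows only four cells, she should look for a missed or merged one. She should also check a fifth cell's markers before dismissing it as progeny. Each embryo's abdomen provides a control, because it should have no neuroblast positive for both Eagle and Msh medial to NB3-3.

She should keep to stage 12 embryos that have completed delamination, since thoracic NB7-3 and NB6-4 die around stages 13 to 15. Evidence for the fifth cell is still limited, so she should estimate how often all five are detectable from her own hand-scored embryos. Other maps use the name NB3-4 differently, so her table should list markers beside each name. She can then plot the new diameters as a comparison of true homologues.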